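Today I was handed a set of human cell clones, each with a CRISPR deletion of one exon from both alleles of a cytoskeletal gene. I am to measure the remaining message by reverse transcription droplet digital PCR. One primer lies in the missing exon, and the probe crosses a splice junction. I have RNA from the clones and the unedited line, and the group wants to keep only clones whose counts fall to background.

What would make a droplet positive? Any cDNA that fits the primers and probe would do it. That includes cDNA from a transcribed retrocopy, an old spliced message now lodged elsewhere in the genome with its junctions intact. Such copies keep mouse Rap1a knockouts positive on gels, and counting droplets changes nothing about that logic. I could reject good clones while every no-RT well looked perfect.

So my first job is to search human assemblies with the spliced mRNA and align any intronless hits against the assay. I won't dismiss a hit because expression databases omit it.

If nothing matches, I expect background counts. If a copy fits, I'll move the primers' 3' ends onto distinguishing bases and test specificity against parent and copy templates separately. I'll also amplify positive knockout samples conventionally, sequence several cloned products, and match their variants to loci. Only parental sequence would make me question the editing or sample purity.

I can't predict how much a copy contributes, so I won't subtract a guessed baseline. Exon skipping needs a separate assay outside the deletion.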